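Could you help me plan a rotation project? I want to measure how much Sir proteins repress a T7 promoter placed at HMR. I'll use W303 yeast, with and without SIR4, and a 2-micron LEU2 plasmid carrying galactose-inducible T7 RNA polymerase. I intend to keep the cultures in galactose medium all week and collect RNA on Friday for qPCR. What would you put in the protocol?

Change the growth schedule first. A week in galactose will understate the block, because continuous growth gives about 2.5-fold repression, whereas two hours of induction gives about 200-fold.

Grow both strains in leucine-free medium with 2% raffinose to about OD600 0.7. Remove an uninduced sample, add prewarmed 20% galactose to 2%, and keep the density steady with galactose medium. Harvest two hours later. Run random-primed RT-qPCR on total RNA, normalize to ACT1, and divide sir4∆ by SIR+. Give a lower bound if SIR+ is undetectable.

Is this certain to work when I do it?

The strong early block is established for your setup, although the cause of the escape in continuous culture is unknown. Your exact number isn't guaranteed. Confirm a strong sir4∆ signal at two hours, blot for equal polymerase, and include cells lacking polymerase to measure background.

Your weeklong schedule is acceptable only if it matches the two-hour ratio in the same strains at equal density. Plan on timed induction, and report the time with each result.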